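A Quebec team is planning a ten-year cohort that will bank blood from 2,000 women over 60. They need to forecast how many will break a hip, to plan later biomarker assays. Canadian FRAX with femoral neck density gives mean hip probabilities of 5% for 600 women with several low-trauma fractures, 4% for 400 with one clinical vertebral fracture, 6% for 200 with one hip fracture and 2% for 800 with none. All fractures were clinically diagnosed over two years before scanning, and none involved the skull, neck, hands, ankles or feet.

**1. Why is summing the FRAX probabilities likely to give too few cases?**

The sum is 30 + 16 + 12 + 16 = 74. However, FRAX asks only whether a fracture has occurred. Even allowing for bone density, women with two or more old fractures have around 70% more hip risk than it predicts.

**2. What forecast should the team use?**

Multiply hip probability by 1.7 in the multiple fracture group alone, giving 600 × 0.05 × 1.7 = 51. A single vertebral or hip fracture needs no hip correction, so the total is 95. If the team later forecasts major osteoporotic fractures, it should multiply those probabilities once by 1.3 in the multiple and vertebral groups, again leaving the others alone.

**3. How much slack should the assay budget allow?**

The hip factor is uncertain and only internally validated. Trying 1.3 and 2.1 gives 83 to 107 expected cases, before chance variation. The excess may be smaller if most of the 600 had exactly two fractures, so retain 74 as a sensitivity scenario.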